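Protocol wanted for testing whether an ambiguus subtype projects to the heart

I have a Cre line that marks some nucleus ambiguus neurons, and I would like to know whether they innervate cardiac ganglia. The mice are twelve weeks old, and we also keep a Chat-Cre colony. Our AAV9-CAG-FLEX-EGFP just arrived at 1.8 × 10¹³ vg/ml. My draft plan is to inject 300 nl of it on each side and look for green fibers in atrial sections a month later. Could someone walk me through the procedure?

The most important change is to cut the dose. Your draft delivers 5.4 × 10⁹ vg per side, and AAV in the ventrolateral medulla has been linked to sudden toxicity two to three weeks after injection. Mice can recover perfectly from surgery and still fail to reach your endpoint. About a twentieth of that amount, on one side, is a sensible start.

1. Mix 1 µl of stock with 9 µl of cold sterile PBS. This gives 1.8 × 10¹² vg/ml, inside the working range of 1–2 × 10¹².
2. Target the right nucleus, which is enough to label cardiac ganglia. Cardiac neurons are scattered along its length, so put 50 nl into each of three sites separated rostrocaudally by about 300 µm. Leave the pipette in place for five minutes each time.
3. Record the dose using vg = titer (vg/ml) × volume (nl) × 10⁻⁶. Yours will be 9 × 10⁷ per site and 2.7 × 10⁸ altogether.
4. Carry a small pilot through the complete survival period, and repeat this whenever the vector or lot changes. Define humane endpoints first. Assess weight, breathing and activity daily, particularly from week two, and lower the dose if there is a late decline.
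5. Perfuse three to four weeks after surgery. Stain the sections for GFP and for PGP9.5 to identify ganglia, and suppress autofluorescence with 0.1% Sudan Black. Optimize detection before considering more virus.
6. Check that GFP appears in ChAT-positive ambiguus neurons. It should be missing from Cre-negative mice and from the dorsal motor nucleus of the vagus, another source of cardiac fibers.
7. If your subtype shows no projection, process Chat-Cre mice identically to establish that you could have seen one.

The toxicity is an unexplained practical observation, and tolerance may vary between constructs and preparations. Support for low-dose labeling is also slim and comes from immunostained sections, so use your pilot to check sensitivity before relying on native EGFP.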